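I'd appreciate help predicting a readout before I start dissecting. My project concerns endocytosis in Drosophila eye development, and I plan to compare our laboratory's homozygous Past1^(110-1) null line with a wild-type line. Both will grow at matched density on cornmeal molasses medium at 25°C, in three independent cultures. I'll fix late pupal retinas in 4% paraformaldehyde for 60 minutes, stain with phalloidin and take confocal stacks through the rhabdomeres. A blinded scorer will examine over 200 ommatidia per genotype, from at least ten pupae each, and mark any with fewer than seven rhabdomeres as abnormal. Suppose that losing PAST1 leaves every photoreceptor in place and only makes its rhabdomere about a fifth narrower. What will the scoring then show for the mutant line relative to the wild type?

Let's follow one rhabdomere to the score sheet. Its actin is fixed, binds phalloidin, appears as a spot and is counted as present or absent. Width is discarded at that last step, so narrowing matters only if the spot disappears.

Could we lose it in imaging? A late pupal rhabdomere is roughly a micrometre across, and four-fifths of that is still well above a confocal resolution of roughly 0.25 micrometres. Its cross-sectional area falls by about a third, but phalloidin staining is bright enough to tolerate that. R7 sits above R8, so we normally see seven per plane, and the stacks let us resolve ambiguous levels.

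Could background mutations in the stock remove rhabdomeres? They would have to disrupt an appreciable fraction of ommatidia, and nothing here suggests that. We would pursue it with a rescue or deficiency cross if unexpected losses appeared.

We should therefore see seven rhabdomeres in nearly every ommatidium of both lines, with abnormal scores near zero and no meaningful difference. The scoring will miss the narrowing. To detect it, we should measure diameters in the same stacks, matching photoreceptor identity, depth and pupal age.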